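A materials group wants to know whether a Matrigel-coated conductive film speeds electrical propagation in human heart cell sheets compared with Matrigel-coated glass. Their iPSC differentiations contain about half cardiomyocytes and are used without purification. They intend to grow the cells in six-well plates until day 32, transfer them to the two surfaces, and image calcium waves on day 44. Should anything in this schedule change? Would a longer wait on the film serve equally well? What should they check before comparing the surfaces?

**Should the schedule change?** Yes, they should transfer on day 15, within a window of days 12-18, and let the cells age on both surfaces until day 44. From around day 20, unpurified cardiomyocytes tend to reassemble as poorly connected clusters after dissociation. Slow, broken waves could then hide the film's benefit or be blamed on the material.

**Would waiting longer serve equally well?** They should not count on it. At least 10 days of recovery is needed, but cells dissociated late can conduct poorly even after that. Age at dissociation matters separately from age at imaging. The boundary rests on limited evidence, so they can check their line by transferring on days 14, 18 and 24 and mapping everything on day 44.

**What should they check?** They should require 1:1 capture and unbroken wavefronts at both 60 and 100 bpm, with connected pathways on amplitude maps. Velocity and maximum capture rate on glass should be compared with undissociated wells of the same age. Normal connexin 43 staining does not establish uniform conduction.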